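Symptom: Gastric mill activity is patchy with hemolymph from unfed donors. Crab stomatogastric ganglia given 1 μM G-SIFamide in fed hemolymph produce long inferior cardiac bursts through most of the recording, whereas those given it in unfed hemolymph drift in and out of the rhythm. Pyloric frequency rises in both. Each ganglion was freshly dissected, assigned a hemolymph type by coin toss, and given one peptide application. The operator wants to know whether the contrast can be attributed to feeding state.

Diagnosis: Check the exposure history first. A weak gastric mill response alongside normal pyloric acceleration can be an artifact when the ganglion has already received G-SIFamide in hemolymph, or at 10 μM in saline. Either treatment suppresses later activation for hours. Here every recording comes from a ganglion's first and only application, so there is no earlier dose to blame. Intermittent activity in unfed hemolymph is an ordinary response.

Action: Proceed with the usual comparison of two independent groups. Retain the weak responders, and do not add washes or repeat doses. For each recording, omit the opening minute and label four 200-second segments as rhythmic, irregular, or nonrhythmic. Look for inferior cardiac bursts of at least one second, together with pyloric interruptions and coordinated gastric activity. Divide the number of rhythmic segments by four to obtain that ganglion's score.

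Interpretation: A difference between these groups can be read as an effect of hemolymph type. Report its confidence interval with ganglia as the replicates, because segments from one recording are correlated.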